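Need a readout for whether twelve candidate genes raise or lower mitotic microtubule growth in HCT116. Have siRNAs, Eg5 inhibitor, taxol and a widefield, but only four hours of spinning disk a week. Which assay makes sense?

I'd measure growth directly by tracking EB3 comets in live, Eg5-inhibited cells. Twelve genes is few enough, and comet speed gives you both direction and size. Scoring asymmetric monoasters in fixed cells is quicker, but it can miss slower growth, and centrosome or cortical defects could also make asters lopsided. Nor does it safely give direction, since losing a protein that promotes assembly can produce the taxol-rescued asymmetry usually read as faster growth. That may not hold in HCT116, so check any lopsided asters against comet speed.

Use a stable, dim EB3-GFP pool in glass-bottom chambers. Transfect 10 to 20 nM siRNA, and at 48 hours add 2 µM dimethylenastron or 100 µM monastrol for one to two hours. Film a single plane every one to two seconds for a minute, at 60x or 100x and 37°C. Track with u-track or TrackMate, checking a few movies by kymograph. Expect control speeds of roughly 10 to 20 µm/min.

Try your widefield first, since with a heated chamber, an oil objective and a good camera it may resolve comets at the aster's edge well enough to do the whole job. Otherwise, four hours of spinning disk buys about 60 to 75 cells, enough for a control and four genes. One pass then takes three weeks, leaving later sessions for repeats. Stagger the drug additions so that arrest times match.

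Include non-targeting siRNA every session, and establish early that you can detect slowing with partial ch-TOG knockdown or low nanomolar taxol. Aim for 20 comets per cell and three independent transfections for each hit, comparing replicate means. Confirm hits with a second siRNA, and check knockdown before calling anything negative. For faster-growing hits, titrate taxol from about 0.2 nM to see whether it restores normal speed.

If the list grows to dozens, the fixed monoaster assay becomes a useful way to choose what to film first. Either way, let the stage warm up fully and check the temperature in a well, because a drift of a couple of degrees can mimic the 20 to 30% changes you're looking for.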